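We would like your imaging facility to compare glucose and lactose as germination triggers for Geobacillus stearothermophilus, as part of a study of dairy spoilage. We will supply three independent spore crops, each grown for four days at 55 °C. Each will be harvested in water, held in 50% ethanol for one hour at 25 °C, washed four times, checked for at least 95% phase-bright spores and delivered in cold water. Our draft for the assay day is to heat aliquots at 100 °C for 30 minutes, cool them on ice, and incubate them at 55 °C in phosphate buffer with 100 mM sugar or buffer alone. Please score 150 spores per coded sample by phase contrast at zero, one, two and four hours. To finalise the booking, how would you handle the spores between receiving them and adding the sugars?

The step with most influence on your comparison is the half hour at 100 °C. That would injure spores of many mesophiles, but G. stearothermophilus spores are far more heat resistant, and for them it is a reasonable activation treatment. Your spores will already have spent an hour in 50% ethanol, though, so I have to consider whether they still need activating. Limited experimental evidence from this group of organisms supplies an answer that their heat resistance would not predict. The ethanol treatment activates them by itself, and boiling them afterwards can leave only about 5% or fewer germinating in sugar over four hours, even with washes in between. The cause is unknown and your strain may differ, but you would risk seeing glucose and lactose both look like buffer.

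I would therefore omit the heating. We will keep the three crops separate in cold water, confirm that they are still phase-bright, and divide each directly among 100 mM glucose, 100 mM lactose and buffer alone at 55 °C. Scoring will follow your schedule.

As a small check before the full session, we can put one unheated aliquot in glucose for four hours and confirm that its spores darken. Please keep your ethanol step and four washes as they are, and finalise the booking with the 100 °C step removed.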